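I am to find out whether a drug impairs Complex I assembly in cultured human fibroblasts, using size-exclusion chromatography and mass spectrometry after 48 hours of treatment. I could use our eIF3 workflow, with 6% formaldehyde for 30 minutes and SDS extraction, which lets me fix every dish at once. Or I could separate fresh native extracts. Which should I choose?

I'd be borrowing a preparation proven on one assembly to judge another. Extraction can undo fragile associations while sturdy ones go on looking fine. Yeast pulldowns show a similar pattern: a buffer that works for ribosome assembly factors can recover the export receptor Crm1 without its known cargo, for reasons unknown.

In my case only covalently joined subunits will stay together in SDS. If the links are sparse, I'll underestimate assembly even in untreated cells, leaving little for the drug to reduce. I could call it harmless by mistake.

And Complex I, which projects into the mitochondrial matrix, does run largely as monomers after this fixation, probably because too few links form. The evidence is from one cell line, but success with cytosolic eIF3 can't vouch for another compartment. I'll go native, with a mild detergent to release this membrane complex, first confirming that subunits from untreated cells co-elute at assembled size and clear of the void. Before using fixation here, I'd compare both preparations and divide each subunit's apparent mass by its monomer mass. Ratios near one only after fixation and SDS would rule that route out.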